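A test that needs a second event before it shows the first will miss real cases. I have been reading about two examples.

Small RNA sequencing finds plant viruses through the fragments that the host's silencing defence cuts from them. Heavily infected pools can look clean, possibly because that defence is weak in persistent infections. RT-PCR finds what was missed.

Heparin chemists infer that a terminal sugar lacks a certain sulfate when a glycuronidase removes the sugar. Yet many fragments without that sulfate resist, some probably because the enzyme also prefers a sulfate next door. A sulfatase tests the position directly.

In both, the sample has to cooperate with the test.

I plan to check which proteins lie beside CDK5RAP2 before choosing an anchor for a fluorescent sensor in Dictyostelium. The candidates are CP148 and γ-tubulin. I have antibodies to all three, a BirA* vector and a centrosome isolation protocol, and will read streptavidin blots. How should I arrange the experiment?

My bands also need cooperation, since a neighbour must accept biotin as well as lie within about 10 nm. Proximity corresponds to the infection or the unsulfated position, and biotin attachment to silencing or cleavage. Dictyostelium γ-tubulin happens to be barely labelled, even when fused to the ligase, so tagging CDK5RAP2 alone would cost me a good candidate.

Readiness to accept biotin can outweigh distance. Unlike the virologists and chemists, though, I can keep my assay and reverse it. I will make γ-tubulin a bait too, include a ligase-only control, and probe strips of one broad blot with streptavidin and each antibody. A faint fusion beside strongly labelled CDK5RAP2 will point to a close neighbour that is a poor substrate, and γ-tubulin will stay on my list.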